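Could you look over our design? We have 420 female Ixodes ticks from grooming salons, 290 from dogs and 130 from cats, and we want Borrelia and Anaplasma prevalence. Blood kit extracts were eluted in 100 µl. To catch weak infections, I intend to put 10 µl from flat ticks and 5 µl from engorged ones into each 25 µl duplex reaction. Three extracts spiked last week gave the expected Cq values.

I would load 2 µl in duplicate for every tick. Attachment to a host seems to bring inhibitors regardless of visible blood, and the kit may leave them in. At 10 µl, a sizeable minority of your negatives could be reactions that cannot amplify. Because the remainder behave normally, three good spikes prove little.

First, assemble 48 test-negative extracts from both dogs and cats, from flat to fully engorged. Do not substitute colony ticks. Run each at 2, 5 and 10 µl with 10,000 copies of both targets per reaction in the master mix, and include spike-only wells.

Next, check Cq and tally complete failures for Borrelia and Anaplasma separately, because either can disappear alone. Adopt a volume only if both tallies are zero, and go lower if 2 µl fails. A clean panel bounds the failure rate at roughly 3/48, or 6%. Findings elsewhere are mixed, so this local check matters.

For weak infections, add replicates, or screen at 10 µl and repeat every negative at the validated volume before computing prevalence.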